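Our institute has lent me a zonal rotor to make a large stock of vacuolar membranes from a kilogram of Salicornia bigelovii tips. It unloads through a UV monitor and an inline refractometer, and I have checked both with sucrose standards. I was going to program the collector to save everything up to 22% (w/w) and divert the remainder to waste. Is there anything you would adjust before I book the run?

That cutoff would discard most of your tonoplast. In this plant's shoots, it bands deeper than usual, at approximately 26–31% sucrose (1.11–1.13 g/mL). This is only an estimate, so let markers set your collection window.

Run a continuous 20–45% gradient to equilibrium and save every fraction with its refractometer reading. Blot each for V-ATPase, plus P-type H⁺-ATPase and PsbA to reveal contamination, since UV absorbance cannot identify membranes. Pool the fractions holding most of the V-ATPase. For subsequent runs, bracket their measured density with your collection limits or sucrose steps.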